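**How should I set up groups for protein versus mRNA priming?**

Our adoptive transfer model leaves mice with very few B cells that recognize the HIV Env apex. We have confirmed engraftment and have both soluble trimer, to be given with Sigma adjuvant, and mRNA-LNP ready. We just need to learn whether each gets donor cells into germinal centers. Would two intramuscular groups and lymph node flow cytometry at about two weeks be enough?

**Best answer**

You need a different main group for the protein: inject it intraperitoneally and harvest the spleen. Using one route throughout looks rigorous, but this formulation can recruit almost no rare precursors from muscle even when an identical dose works in the peritoneal cavity. You could end up discarding a good immunogen.

For each mouse, combine 10 μg trimer in 100 μL PBS with 100 μL Sigma adjuvant, mix for 25 minutes or longer, and give the whole volume a day after transfer. Put 10 μg mRNA-LNP into the thighs of your second group and take their inguinal nodes. Make intramuscular protein your third group, as a control for route.

On day 13, score donor cells as a percentage of germinal center B cells, using antigen and epitope-knockout probes to confirm specificity. Don't take comfort from host germinal centers, which can form without the apex arriving intact.

The trimer may lose its structure after injection into muscle, but that explanation is untested. The evidence is also limited to a single formulation in mice, and others can work intramuscularly. Your two protein groups will show which applies to you.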